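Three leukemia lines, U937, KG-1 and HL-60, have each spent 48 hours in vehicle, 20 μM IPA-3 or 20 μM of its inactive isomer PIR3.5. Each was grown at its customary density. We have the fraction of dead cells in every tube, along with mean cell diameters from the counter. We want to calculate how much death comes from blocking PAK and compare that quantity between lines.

Treating contributions as roughly additive, write death with IPA-3 as B + K + X, for baseline, PAK inhibition and side effects. Death with PIR3.5 is B + Y, where Y is its own toxicity. The difference, K + X − Y, equals K only if X = Y.

Nothing guarantees that equality. In HL-60, Y can far exceed K + X, although the evidence covers few conditions. Therefore measure Y in every line, running both isomers at 5, 10 and 20 μM against vehicle under your assay conditions. A small Y argues against shared redox toxicity. A large Y determines neither K nor X, so report it unsubtracted. Establishing K requires reproducing the death through comparable PAK suppression by an unrelated inhibitor or depletion.

K also depends on intracellular concentration, which varies with line and density. Added fluorescence tracks the amount of IPA-3, and volume scales with diameter cubed. Hence relative concentration = (treated mean fluorescence − untreated mean fluorescence) / diameter³. Standardize density, then measure unstained cells by flow at one hour, using 405 nm excitation and 450 nm emission.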